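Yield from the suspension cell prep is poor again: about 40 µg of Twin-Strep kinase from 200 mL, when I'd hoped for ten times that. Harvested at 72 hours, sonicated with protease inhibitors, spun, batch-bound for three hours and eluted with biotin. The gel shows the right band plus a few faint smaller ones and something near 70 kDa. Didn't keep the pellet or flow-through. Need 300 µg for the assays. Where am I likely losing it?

My best bet is that the kinase is expressing poorly or ending up in the pellet. The band near 70 kDa could be HSP70, which would fit poor folding, but I can't locate the loss without fractions.

Next time I'll run 25 mL and blot equal proportions of total lysate, pellet, supernatant, flow-through, eluate and boiled resin. If I still have the used resin, I can boil some today.

- If it's in the pellet, I'll confirm lysis under the microscope and try 300 mM NaCl, 10% glycerol, 0.5% Triton and Benzonase, with gentle sonication.
- If total expression is weak, I'll compare 48 and 72 hour harvests and check viability. A compatible kinase inhibitor during expression may help if activity is toxic.
- If it's in the flow-through, I'll wash the cells in PBS, add avidin to mop up biotin from the medium, and bind at pH 8.
- If it stays on the resin, I'll use 50 mM biotin, readjusted to pH 8, for three 10 minute elutions.

The faint smaller bands suggest proteolysis is minor. If nothing improves, 1.5 L would give 300 µg at the current yield, so I'll grow 2 L for margin, after checking that the 40 µg I have is active.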